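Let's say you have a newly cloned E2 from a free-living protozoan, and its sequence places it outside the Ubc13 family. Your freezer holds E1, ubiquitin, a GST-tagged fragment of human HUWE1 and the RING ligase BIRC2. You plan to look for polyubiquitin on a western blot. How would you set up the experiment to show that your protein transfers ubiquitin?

Build it around the catalytic cysteine. Simply dropping the E2 won't do, because truncated HUWE1 can smear with a Leishmania variant that has no such cysteine, while the no-E2 lane stays empty. The evidence is slender and the reason unsettled, so find out whether your proteins do likewise.

Begin with charging. Use 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP, with no ligase or partner, for up to ten minutes at room temperature. You want a heavier E2 band that collapses on reduction. If there isn't one, try another E1.

Now comes the step that matters most. Change the cysteine to alanine, purify that protein separately, and make sure it folds. Run wild type, mutant and no E2 side by side with HUWE1, using equal E2 concentrations.

Cross-check with BIRC2, using 100 nM E1, 2.5 µM E2, 1 µM ligase, 100 µM ubiquitin and 5 mM ATP for an hour at 30 °C. A blank there could just mean an unsuitable ligase.

Call it transfer only when the wild type charges and yields product, and the mutant yields none.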